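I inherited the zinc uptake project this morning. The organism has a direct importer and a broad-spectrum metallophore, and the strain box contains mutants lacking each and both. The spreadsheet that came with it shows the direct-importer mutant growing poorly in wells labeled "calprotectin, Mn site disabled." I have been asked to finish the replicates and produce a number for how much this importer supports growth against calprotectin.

Before repeating anything, I need to think about that label. With that site disabled, the protein stops holding manganese and ferrous iron. My mutant gets its zinc through a metallophore that also binds other metals, so the freed ones could be getting in its way. Against native protein, it might grow just as well as the parent. More replicates with the variant would never reveal that.

So my number has to come from wild-type calprotectin. I'll keep the background metals fixed, add no excess manganese, and go from doses the parent ignores to doses that strongly inhibit it. With blanks removed, R is density with protein over density without, and I'll report 1 − R(mutant)/R(parent) at every dose.

If the defect disappears, I'll check whether the double mutant does worse than both singles, which would mean the routes cover for each other.

The old data still describe zinc restriction with other metals available, and I'll label them that way. Interference is only the likely explanation. Separate manganese and iron titrations, with zinc and protein unchanged, would let me test it.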